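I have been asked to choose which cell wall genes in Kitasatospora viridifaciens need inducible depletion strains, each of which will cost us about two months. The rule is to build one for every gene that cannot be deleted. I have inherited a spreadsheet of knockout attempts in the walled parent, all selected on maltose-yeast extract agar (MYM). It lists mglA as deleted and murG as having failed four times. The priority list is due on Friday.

A quick list would call murG essential and spend two months on a depletion strain we may not need. MglA can substitute for it, and a murG mutant can be unrecoverable on MYM while growing normally there once established. Four failures on one medium just repeat the same test.

I will mark murG as unresolved and redo the deletion at 30°C on L-phase medium (LPMA), with its 20% sucrose, magnesium and horse serum. MYM plates and the mglA construct will serve as controls. Selection, restreaking and screening for backbone loss must all stay on LPMA, since the gene goes only at the second crossover. I will keep plates for two weeks and use sensitive PCR to exclude intact copies among the multiple chromosomes.

Confirmed mutants then go straight to MYM, to avoid selecting wall-free variants. If independent isolates form hyphae and spores in about a week, murG comes off the list. Support for this approach covers only this gene and species, so other failed deletions would need their own tests.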